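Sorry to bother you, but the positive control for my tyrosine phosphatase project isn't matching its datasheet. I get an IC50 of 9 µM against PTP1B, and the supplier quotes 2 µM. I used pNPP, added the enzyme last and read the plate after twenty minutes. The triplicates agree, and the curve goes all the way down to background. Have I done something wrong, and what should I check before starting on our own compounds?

Probably not. A four- to fivefold difference between labs is common, because IC50 depends on assay conditions. I'd check these in order:

1. Compare pNPP concentrations. For a competitive inhibitor, IC50 equals Ki × (1 + [S]/Km), so measure your Km and work near it.
2. Preincubate enzyme and inhibitor for 15 to 30 minutes, then start with pNPP. Adding enzyme last can underestimate slow binders.
3. Confirm that the uninhibited reaction stays linear for twenty minutes, and reduce the enzyme if it doesn't.
4. Match the supplier's buffer and make fresh inhibitor stock. If it's vanadate, EDTA and DTT can change its potency.

If the control repeats within about twofold across days, go ahead with your compounds, keeping DMSO constant and including the control on every plate.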